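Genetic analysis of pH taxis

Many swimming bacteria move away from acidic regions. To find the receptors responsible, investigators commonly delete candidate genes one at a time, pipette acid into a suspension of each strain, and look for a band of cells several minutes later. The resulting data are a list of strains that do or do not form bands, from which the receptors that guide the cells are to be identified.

A pipetted dose can acidify the entire suspension, so a strain without a band may still escape gradients normally. Complementation, salt and buffering controls cannot expose this, because they never separate gradient from background. Instead, supply acid steadily from a microinjection needle, at about 0.4 picoliters per minute, leaving bulk pH unchanged. Film from just before insertion through the first 10–30 seconds, and compare how quickly swimmers leave the tip. Include combined deletions, since receptors can substitute for one another. Evidence that bands mislead comes from one species, so check both assays in your own.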